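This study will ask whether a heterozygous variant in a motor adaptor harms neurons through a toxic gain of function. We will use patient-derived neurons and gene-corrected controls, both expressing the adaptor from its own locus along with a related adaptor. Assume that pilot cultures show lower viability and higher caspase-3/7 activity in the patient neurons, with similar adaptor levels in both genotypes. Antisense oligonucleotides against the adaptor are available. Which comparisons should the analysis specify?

Compare patient neurons directly with their corrected controls, then test whether lowering the adaptor rescues them. No knockdown of the related adaptor is needed.

That extra step belongs to experiments in which overexpressed wild type kills a host that expresses a paralog. In HeLa cells, for example, wild-type JIP3 causes JIP4-dependent apoptosis, which can hide a variant's toxicity. Nothing is overexpressed in this study, and the two genotypes already differ.

1. Differentiate patient and corrected cells side by side, in several independent batches and with more than one clone where available. Plate them at equal density and assay them at the same age.

2. Measure viability and caspase-3/7 activity. Average technical wells within each clone and batch so that they are not counted as independent replicates.

3. Blot parallel cultures for the adaptor to check that its level remains comparable between genotypes.

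4. For each readout, divide the patient value by the corrected value from the same batch. Report the ratio across batches with its confidence interval.

5. Treat both genotypes with an adaptor-targeting oligonucleotide or a non-targeting control of the same chemistry and dose. Confirm by blot that the protein falls.

6. Compare targeting with control treatment within each genotype. Rescue means that patient neurons move toward healthy corrected values. The treated corrected neurons will show whether the treatment is itself harmful. Repeat any rescue with a second targeting oligonucleotide.

If the genotype difference holds but lowering the protein does not help, report a harmful effect with its mechanism unresolved. If the difference holds and lowering the protein relieves it, conclude that the data support a toxic gain of function at endogenous expression.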